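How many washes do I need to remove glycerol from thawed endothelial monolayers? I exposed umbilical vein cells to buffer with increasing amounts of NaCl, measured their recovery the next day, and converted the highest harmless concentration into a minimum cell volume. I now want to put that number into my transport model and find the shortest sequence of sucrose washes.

First repeat your tolerance test with sucrose and NaCl side by side, matched by osmometry, in the same buffer and for the same time. Sucrose can injure attached endothelial cells more than salt at equal nominal osmolality, so your current limit could permit damaging washes.

Pick an osmolality below where either recovery curve drops appreciably. Divide isotonic osmolality by it to get the minimum relative osmotically active volume, then design washes that respect this and a separately measured swelling limit. Findings differ between labs, so let your own two curves decide.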